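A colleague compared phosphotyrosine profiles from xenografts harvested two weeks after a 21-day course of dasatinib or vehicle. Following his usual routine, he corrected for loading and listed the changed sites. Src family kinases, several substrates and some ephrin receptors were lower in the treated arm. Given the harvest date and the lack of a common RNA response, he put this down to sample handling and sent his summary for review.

Blaming handling would probably throw away a real drug effect. Weeks of dasatinib can leave these very proteins less phosphorylated for one to three weeks, long after plasma clearance, even with regrowth and no shared transcriptional change. He should check the freezing records, calculate log2(treated intensity / mean vehicle intensity) within each model, and see whether kinases, substrates and other targets such as DDR1 consistently fall together. If so, he should report persistent suppression. Its mechanism and duration remain unsettled without tumor drug measurements and a time course.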